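A response that peaks and recedes looks different depending on when you sample it. During simulated digestion of an oily medicine, the drug concentration in the watery phase can collapse within five minutes and partly recover within an hour. The reason is uncertain, but later samples understate the collapse.

**Apply it**

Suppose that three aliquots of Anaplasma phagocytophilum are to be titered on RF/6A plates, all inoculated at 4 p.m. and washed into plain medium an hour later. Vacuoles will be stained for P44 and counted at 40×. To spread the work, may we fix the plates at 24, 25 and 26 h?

This schedule also leaves a changing system unwatched, so the early outcome may be partly gone.

| Digestion | Titration |
|---|---|
| Enzyme is added | Bacteria are added |
| Concentration falls | Vacuoles form |
| Concentration recovers | Vacuoles empty |
| The fall is understated | The titer is understated |

All three titers would be low, and differences in fixation time could be mistaken for differences between aliquots.

**What to know**

Vacuoles start releasing bacteria at about 18 h. Secondary vacuoles do not make up for the lost primaries, and counts are roughly fourfold low by 26 h.

Whereas the chemist samples early, you can halt the change. Add chloramphenicol to 105 µM (34 µg/ml) in every well at 16 h, which is 8 a.m., and leave it on. The block holds through 26 h, so you can then stagger fixation as proposed.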